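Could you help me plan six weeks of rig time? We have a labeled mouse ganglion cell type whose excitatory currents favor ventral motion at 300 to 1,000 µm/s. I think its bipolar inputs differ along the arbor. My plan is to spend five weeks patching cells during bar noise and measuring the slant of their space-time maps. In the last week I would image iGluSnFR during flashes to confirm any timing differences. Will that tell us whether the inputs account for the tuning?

I would give most of the six weeks to mapping single inputs in space and time. Both of your proposed measurements look for timing differences. Yet size, orientation or surround can be almost as effective when kinetics match. Your pipette merges those features and flashes cannot resolve them, so you could get two negative results with your hypothesis still true.

**In week one, set up the stimulus.** Establish each cell's preferred direction. Lay independent black or white bars, roughly 20 µm wide, perpendicular to it, and pilot update intervals between 20 and 200 ms.

**In weeks two to four, image across the dendrites.** Draw tight regions, because combining terminals exaggerates width. Keep recording until split-half estimates converge, and rotate the bars to distinguish large fields from elongated ones. Collect full-field flashes and motion at several speeds too, checking whether any terminal is already tuned.

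**In week five, look for gradients.** Build onset averages for every terminal and bar position in 20 ms bins. The central position gives kinetics, the profile at peak gives half-maximum width, and the flanks give surround strength, reach and timing. Regress each against dorsoventral position, with cells nested within mice.

Moving ventrally, expect faster inputs if kinetics are responsible, or long axes swinging from perpendicular to parallel if orientation is. If size is responsible, expect wider fields and longer motion responses with unchanged flash kinetics. Surrounds may vary in either direction and align peaks only during motion.

**In week six, test the explanation.** Add the fitted inputs and predict motion trials excluded from fitting. Score selectivity as ΣR(θ)cos(θ)/ΣR(θ), using peak response R at angle θ from preferred. Make each property uniform in turn and note the drop.

These predictions come from optimized simulations, and imaging noise may obscure them, so check early that your widths are repeatable. Inhibition could contribute more than any of them and needs its own experiment.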